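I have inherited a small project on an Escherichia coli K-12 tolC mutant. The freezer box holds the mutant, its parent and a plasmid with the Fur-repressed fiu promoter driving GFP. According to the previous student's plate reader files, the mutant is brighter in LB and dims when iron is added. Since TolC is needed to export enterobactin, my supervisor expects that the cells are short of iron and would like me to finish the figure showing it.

I should measure several Fur targets, with and without cpxR, before labeling this figure. An export defect can disturb the envelope as well as the iron supply, and one promoter may respond to both.

My reason comes from Vibrio cholerae. There, loss of RND efflux in LB raises the Fur target hutA through CpxR while other Fur targets stay level. Adding iron turns Cpx off, and so does removing siderophore synthesis. Dimming with iron therefore cannot settle my question. That evidence covers one background of another species, so I cannot assume that fiu behaves like hutA. I must first establish which other regulators act on my promoters.

Then I will compare fiu, fhuF, cirA and entC, which lie in different operons, in matched mid-log cultures. For each, I will subtract background, normalize fluorescence to cell density and divide mutant by parent. Real shortage should lift them together. A cpxP fusion will go on the same plate to report Cpx activity.

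The deciding comparison needs four strains: the parent, the tolC mutant, the cpxR mutant and the double mutant. If only fiu is high and the gap closes without CpxR, I will attribute it to Cpx. If several targets stay high, Fur derepression is supported. If fiu alone stays high, I need to look for another regulator.

A flat panel means little unless it can respond. I will try roughly 130 µM dipyridyl for an hour, with and without equimolar iron, including the strains lacking cpxR because chelation may trigger Cpx.

Finally, I will follow growth in low and supplemented iron, with enterobactin synthesis intact or deleted. If deletion cures poor growth, I will suspect that trapped siderophore is toxic. My legend will name the medium, since the expression result applies only there.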